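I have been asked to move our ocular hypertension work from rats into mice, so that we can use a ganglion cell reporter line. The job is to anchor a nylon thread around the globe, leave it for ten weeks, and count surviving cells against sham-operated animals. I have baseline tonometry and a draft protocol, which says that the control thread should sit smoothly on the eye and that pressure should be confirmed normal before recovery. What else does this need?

The control thread worries me most. In rats, a loop that simply lies flat can leave pressure normal on the day, then produce lasting hypertension three to five weeks later. If mice do likewise, my controls will lose cells and I will understate the injury. Ordering older animals is no safeguard, since rats show the rise after their eyes stop growing.

The evidence is thin and comes from rats, so I need a pilot. I will tie the shams slack enough to see space under the exposed spans, look again once the knot is finished, and retie any that lie flat. Getting forceps underneath will not count, because a snug loop allows that too. I will photograph each eye, follow it for at least five weeks, and copy the loops whose pressure stays level.

Every group then needs weekly awake tonometry at one time of day through week ten. For rats, requiring at least 80% of sham readings below 20 mmHg is workable. I will check that cutoff against our mouse baselines and fix it before starting. I also need spare animals, and I will report any exclusions.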